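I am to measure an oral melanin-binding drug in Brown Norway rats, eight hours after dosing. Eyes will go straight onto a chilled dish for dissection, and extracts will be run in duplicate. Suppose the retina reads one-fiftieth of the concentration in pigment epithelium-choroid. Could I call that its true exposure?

The plan keeps the specimen untreated, presumably because processing is expected to remove the analyte. Yet measurable things often outlast harsh handling. Probes already assembled on tissue RNA still give countable spots after alkaline peroxide bleaching.

My shunned treatment is fixation, and without it pigment tends to stay on the retina. If the true ratio were 100, just 1% contamination would double the retinal value and produce this very result. I could only call it an upper limit.

Brief formalin fixation separates the layers better and, for unknown reasons, costs little drug. On thin evidence, I can expect roughly fresh values in pigmented eyes, though only half to two-thirds in albinos. I'll sample the fluids in situ, fix each eye in 2 mL of 10% neutral buffered formalin for 90 minutes, and then peel. First I'll check my drug's recovery in fixed and fresh fellow eyes, leaving the posterior layers together.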